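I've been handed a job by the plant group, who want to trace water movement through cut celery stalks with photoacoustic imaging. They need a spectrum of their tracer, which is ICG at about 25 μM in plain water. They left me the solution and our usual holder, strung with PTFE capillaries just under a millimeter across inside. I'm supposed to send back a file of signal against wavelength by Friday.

My first thought is to fill a capillary, divide by laser energy and export. But would that describe the dissolved tracer? ICG in water sticks to PTFE, and at 4/diameter I have over ten times the wall per volume of a cuvette. The stuck dye probably aggregates. I'd expect a bright rim, a peak near 800 instead of 780 nm, and a shoulder that has grown toward the main band. Dividing by energy would preserve all of that.

So I need absorbers that stay in solution to tell me what the scanner is doing. I'll make up copper sulfate and nickel sulfate to match the tracer's peak absorbance, working from about 100 mM copper for an optical density of 1 per centimeter at 810 nm. I'll run cuvette spectra on all three. Then four identical capillaries go into one evenly lit scan, with water in the fourth.

The pictures come before any averaging. If the salts are solid spots and the tracer is a ring, I have dye on the wall. If they're all rings, I should be looking at reconstruction or detector bandwidth.

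Could I just sample the middle? No, rim signal can blur inward, and I'd be overlooking the bound dye. I'll take whole-capillary means, walls included, and remove background to get S. At each wavelength I'll compute P = S × A_copper / S_copper, with A_copper from the cuvette. Copper has to come out right, so nickel is my real check. Good nickel with bad ICG sends me to the dye and container, and the wavelength axis stays put.

In that case the plant group doesn't get this curve. I also can't just move it 20 nm, because that estimate is thinly supported. I'll flush with water and rescan to look for leftover dye, then try glass capillaries. I don't know that glass will cure it, so I'll send a file only when the cross-section is filled and the spectrum agrees with that solution's cuvette trace.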